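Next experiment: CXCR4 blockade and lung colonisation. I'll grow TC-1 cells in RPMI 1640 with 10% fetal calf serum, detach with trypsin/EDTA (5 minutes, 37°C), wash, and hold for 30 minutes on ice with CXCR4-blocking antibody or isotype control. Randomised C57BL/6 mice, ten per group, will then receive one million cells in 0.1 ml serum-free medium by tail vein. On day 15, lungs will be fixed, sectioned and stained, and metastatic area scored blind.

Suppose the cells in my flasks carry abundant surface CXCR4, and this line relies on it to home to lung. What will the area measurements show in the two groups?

Your comparison depends on the CXCR4 that cells carry when they meet the antibody and enter the vein, which may differ from what they carried in the flask. The receptor's exposed amino terminus and loops contain potential trypsin cleavage sites, and these regions bind both CXCL12 and blocking antibodies. Five minutes at 37°C can substantially reduce intact surface receptor. A small loss wouldn't matter given abundant expression, but a full routine digestion could well remove much of the function that you intend to block, in both groups.

Could the cells recover in time? They can replenish CXCR4 from internal stores and new synthesis, but that takes warmth and typically hours for full recovery. Your wash and 30 minutes on ice largely prevent it, and the cells reach the lung within seconds of injection. The isotype group therefore begins lodging and adhering while already short of CXCR4. Some cells will be trapped mechanically and regain receptor there, but this won't restore your comparison. The new receptor was never coated, and any free antibody injected with the cells will be greatly diluted.

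I would expect low metastatic area in both groups, with little or no further reduction from the blocking antibody. The absolute burden depends on how many trapped cells survive and recover, but the difference will probably be compressed, misleadingly suggesting that CXCR4 is dispensable.

Before using the mice, switch to EDTA alone or gentle scraping, and check that you have viable single cells. Alternatively, allow a few hours of warm recovery in suspension after trypsin. Compare surface CXCR4 by flow cytometry across these preparations at the point when you would add antibody, and confirm that the cells respond to CXCL12. With the receptor preserved, you should see substantial colonisation in the isotype group and clearly less with blockade.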